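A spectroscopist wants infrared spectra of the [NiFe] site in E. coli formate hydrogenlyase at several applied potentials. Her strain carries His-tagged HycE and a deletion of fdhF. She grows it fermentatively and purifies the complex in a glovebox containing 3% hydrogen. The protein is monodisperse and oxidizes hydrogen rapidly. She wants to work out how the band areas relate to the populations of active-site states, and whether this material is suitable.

The strain makes no FdhF, and that settles the choice of atmosphere. Purification under hydrogen is a problem when FdhF contacts are the target, because nearly all of that subunit is lost, whereas air retains some. Here there is no FdhF to lose.

The signal arises from the carbon monoxide and cyanide ligands on the active-site iron of HycE. For a state i, the integrated carbon monoxide band area is Aᵢ = εᵢ × l × c × fᵢ, where εᵢ is the integrated absorption coefficient, l is the path length, c is the site concentration and fᵢ is the fraction in that state. Since l and c are shared, fᵢ = (Aᵢ/εᵢ)/Σ(Aⱼ/εⱼ). If the coefficients are similar, relative areas approximate the populations.

These fractions describe the working enzyme only if its sites are intact, and air damages them. She should therefore keep her glovebox preparation, seal the infrared cell anaerobically, equilibrate at each potential, subtract the baseline and integrate the bands. Returning to the starting potential will check reversibility.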